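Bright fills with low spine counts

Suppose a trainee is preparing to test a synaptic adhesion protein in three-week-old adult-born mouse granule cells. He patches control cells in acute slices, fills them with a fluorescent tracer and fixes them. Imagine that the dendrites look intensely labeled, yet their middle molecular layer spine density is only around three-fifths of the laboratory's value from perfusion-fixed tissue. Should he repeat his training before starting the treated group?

A count of this size is expected. Filled granule cells of this age show a little over half the density of perfusion-fixed cells, and intense labeling does not rule out the shortfall. Slicing or filling may make spines retract, or thin spines may go uncounted.

First, change the benchmark. Compare his cells with an experienced colleague's fills, matching cell age, dendritic layer, tracer, brightness, time since slicing, filling duration and fixation.

Next, measure the gap before making further use of the perfused value. In GFP-labeled control and treated cells, apply the same anti-GFP stain to perfused sections, unpatched slice cells and neurobiotin-filled cells, and count at matched depth. Score the fill channel as well. A deficit in unpatched cells points to the slice preparation, one confined to filled cells points to patching and filling, and one confined to the fill channel points to the label.

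Do not order retraining on this count alone. Once his fills agree with his colleague's, let him proceed with filled controls alongside the treated group.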